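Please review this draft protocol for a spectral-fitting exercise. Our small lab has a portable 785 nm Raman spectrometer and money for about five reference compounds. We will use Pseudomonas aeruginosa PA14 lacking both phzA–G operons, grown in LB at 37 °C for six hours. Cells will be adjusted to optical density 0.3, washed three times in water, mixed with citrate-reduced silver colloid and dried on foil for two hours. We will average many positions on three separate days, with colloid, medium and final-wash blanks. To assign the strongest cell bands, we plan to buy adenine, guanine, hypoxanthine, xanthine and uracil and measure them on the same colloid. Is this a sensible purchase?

Your purchase depends on which molecules will reach the silver in sufficient quantity. Enhancement falls away within a few nanometres of the metal, so small, strongly adsorbing compounds can outweigh much more abundant material inside the cells.

With PA14, the obvious competitor is pyocyanin, which absorbs near enough to 785 nm to give intense spectra. Deleting both phzA–G operons removes it and the other phenazines. Pyoverdine absorbs near 400 nm, so it has no comparable resonance advantage, and production should be modest in LB. Quinolones may remain associated with the cells and add some bands, but they also lack that advantage.

Would there be enough free bases? An optical density of 0.3 corresponds to roughly 0.1 mg of dry cells per millilitre. If 15 to 20% is RNA, the suspension contains around 50 µM nucleotide residues. Washing in water starves the cells and promotes nucleotide and RNA breakdown, which can continue during the wet part of your two-hour drying step. Release of only a few percent would give micromolar bases. A typical citrate colloid offers only a few micromolar of adsorption sites, and purines bind silver strongly and scatter well, so that is enough to dominate the spectrum. Uracil will probably contribute less, but is a reasonable RNA-derived candidate.

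LB also contains purines, but three washes, each leaving perhaps 2% of the liquid, dilute it about a hundred-thousandfold. Your medium and final-wash blanks help identify any carryover, although the wash may also contain bases released by the cells. The colloid blank covers citrate, and measuring standards on the same silver accounts for the main band shifts caused by adsorption. Averaging positions and days handles uneven drying, though the fitted weights will reflect affinity as well as abundance.

You may be left with minor unassigned features, but the risk that this set misses the strongest cell bands is low. It is a sensible purchase, and I would go ahead with all five.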